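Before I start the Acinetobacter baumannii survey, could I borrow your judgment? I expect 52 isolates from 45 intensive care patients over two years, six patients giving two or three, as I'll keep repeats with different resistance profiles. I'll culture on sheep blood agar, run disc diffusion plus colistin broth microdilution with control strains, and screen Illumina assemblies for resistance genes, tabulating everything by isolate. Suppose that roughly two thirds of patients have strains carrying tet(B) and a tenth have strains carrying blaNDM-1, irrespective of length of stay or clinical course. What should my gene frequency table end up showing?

I'm starting from a prevalence per patient and predicting a table per isolate, so I need to see how far those can diverge. Two thirds of 45 patients is 30 with tet(B), and a tenth is four or five with blaNDM-1. There are only seven extra isolates, from five patients giving two and one giving three.

My main concern is that repeats could be the same strain counted again, since a different resistance profile can come from a point mutation or a borderline disc zone. That would bias the table systematically if patients who give repeats were more likely to carry these genes. Here carriage is supposed to be independent of stay and clinical course, so duplication mostly adds a little noise. Even if all seven extras lacked tet(B), or all carried it, the frequency would only range from 30/52 to 37/52, or 58 to 71%.

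I also wonder whether keeping changed profiles could favour isolates that have gained a resistance gene. That would matter more for the rarer blaNDM-1, where each isolate adds about two percentage points. Doubling its frequency, though, would take about five of the seven extras being positive, concentrated among just four or five carriers. That is unlikely, and I would expect about one or none. Both genes should be readily detected in Illumina assemblies, even if their surrounding mobile elements are fragmented.

So I expect the table to show tet(B) in about 35 of 52 isolates, roughly 67%, and blaNDM-1 in about five, roughly 10%, give or take a few isolates. These will closely track the patient frequencies. Tabulating by isolate is fine for this survey, with a note that the 52 isolates came from 45 patients and that repeats were kept when their resistance profiles differed.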